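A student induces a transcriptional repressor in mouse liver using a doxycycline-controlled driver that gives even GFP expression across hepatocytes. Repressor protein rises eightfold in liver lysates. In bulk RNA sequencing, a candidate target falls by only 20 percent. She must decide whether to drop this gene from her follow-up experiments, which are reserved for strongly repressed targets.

**Do these data establish weak repression?**

No. Even GFP does not guarantee even repressor accumulation. Complete silencing in a fifth of the cells would also give a 20 percent drop.

**What should she measure first?**

She should immunostain the repressor in matched induced and uninduced livers, count all hepatocytes using a nuclear stain, and find the fraction, f, exceeding a control-based threshold.

**How does that settle the decision?**

If other cells are unchanged and baselines are similar, responders lose roughly 0.20/f of the transcript. An f near 0.25 favors keeping the gene, whereas uniform induction supports dropping it.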